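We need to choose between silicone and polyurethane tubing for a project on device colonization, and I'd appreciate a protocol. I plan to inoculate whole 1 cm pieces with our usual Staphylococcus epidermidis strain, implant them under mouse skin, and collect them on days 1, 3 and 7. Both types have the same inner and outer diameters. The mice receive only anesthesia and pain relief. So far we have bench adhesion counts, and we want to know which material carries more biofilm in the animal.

Your whole pieces are suitable. They become a concern when the experiment tests a systemic antibiotic, because the unperfused lumen gets packed with host tissue and immune cells that may shield bacteria from the drug. That is when you would split the tubing and face its interior toward the tissue bed. Your mice receive no antimicrobial, so there is no drug effect to mask, and biofilm grows well in intact tubes.

1. Cut both materials to the same length with a sterile blade, and discard crushed pieces.
2. Leave them in serum overnight, making sure that liquid fills each tube.
3. Expose them to roughly 10⁶ cells/mL at 37°C for 90 minutes, using one suspension for both materials. Rinse away unattached cells.
4. Sonicate and plate several spare pieces of each type. These starting counts will help you separate differences in attachment from differences in later growth.
5. Randomly assign mice to a material and a collection day. Under your approved surgical protocol, place the same number of pieces in each animal, keeping them apart within the subcutaneous tunnels.
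6. Retrieve the pieces on schedule and note their appearance. Rinse, sonicate, dilute and plate them all in the same way, with the person counting unaware of the group.
7. Convert counts to log10 CFU and average them within each mouse, since pieces from one animal are not independent.
8. For each day, subtract the polyurethane group mean from the silicone group mean and calculate a confidence interval. Plot both time courses with their starting counts.
9. Examine a few reserved explants by microscopy to confirm biofilm structure, and repeat the experiment with a fresh culture on another occasion.

A consistently positive difference means that silicone carries more viable bacteria in this model, while a negative one means that polyurethane does.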